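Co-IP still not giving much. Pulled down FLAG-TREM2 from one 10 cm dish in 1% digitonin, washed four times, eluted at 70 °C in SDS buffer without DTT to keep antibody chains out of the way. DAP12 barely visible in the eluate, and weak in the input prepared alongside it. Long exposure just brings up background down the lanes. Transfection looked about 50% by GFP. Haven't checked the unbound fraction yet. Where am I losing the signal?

Since the input is weak too, I'd suspect sample preparation or detection before the IP. Without DTT, DAP12 runs mainly as a dimer around 20 to 25 kDa, and some of that lane background may be DAP12 spread through larger disulfide-linked species.

Run leftover input, unbound and eluate with and without 50 mM DTT, well separated, and probe for DAP12 and FLAG.

- If DTT gives a strong band near 12 kDa, the protein was there all along. Elute as before, remove the beads, then reduce. Eluting with 150 µg/mL 3xFLAG peptide cuts antibody carryover further. If you need the dimer, add 20 mM fresh N-ethylmaleimide to the lysis and sample buffers.
- If DAP12 stays weak everywhere, try a Tricine gel, 0.2 µm PVDF and a shorter transfer, with THP-1 or mouse macrophage lysate as a species-matched control. If only the control works, check the digitonin pellet and expression. HEK293 cells need DAP12 cotransfected.
- If FLAG-TREM2 comes down but DAP12 doesn't, use three quick, cold washes containing 0.1% digitonin, since harsher detergents can disrupt the transmembrane interaction.
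- If FLAG-TREM2 is mostly unbound, use more resin and check that any N-terminal tag follows the signal peptide.

One dish at 50% transfection should be enough, so hold off on scaling up.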